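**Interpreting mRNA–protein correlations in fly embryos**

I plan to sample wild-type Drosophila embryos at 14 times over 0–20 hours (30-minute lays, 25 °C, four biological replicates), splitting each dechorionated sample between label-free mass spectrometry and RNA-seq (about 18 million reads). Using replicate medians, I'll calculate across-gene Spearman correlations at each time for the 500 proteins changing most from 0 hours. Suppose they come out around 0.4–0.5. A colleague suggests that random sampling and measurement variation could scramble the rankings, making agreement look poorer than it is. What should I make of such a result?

I'll start by asking how much noise my colleague's explanation needs. Random error reduces a correlation by roughly the square root of the product of the two measurements' reliabilities. To turn 0.9 into 0.45, about half the between-gene variance in each assay would have to be noise. But abundances span orders of magnitude, while medians of four replicates should usually be good to a few tens of percent. At 18 million reads, counting error matters mainly for barely expressed transcripts. Even if my most-changing proteins include many weak signals, reliabilities of roughly 0.9 seem reasonable, and correcting for those only moves 0.45 to 0.5.

What wouldn't the replicates reveal? Splitting each sample matches the developmental stage, but I'm ranking different proteins against each other, and they differ in extraction, peptide yield and ionisation. Those biases largely cancel when I follow one protein over time, but they don't cancel across genes. Assuming I normalise for transcript length and observable peptide number, a rough two- to threefold residual bias against a tenfold standard deviation in abundance would lower a correlation by about 5–10%. It would have to rival the biological spread to explain my result, which seems unlikely.

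Meanwhile, I have good reasons to expect real disagreement. Maternal proteins persist after their messages are cleared, new proteins accumulate after their transcripts rise, and translation and degradation rates differ between genes. Choosing strongly changing proteins favours those away from steady state.

So I would read 0.4–0.5 as real, moderate agreement, with an underlying value perhaps around 0.5–0.6. Random variation is very unlikely to be hiding a tight relationship, and I can quantify its contribution from my replicate correlations. For these 500 proteins, current mRNA abundance only partly predicts protein abundance, although the correlation alone doesn't tell me which biological process contributes most.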